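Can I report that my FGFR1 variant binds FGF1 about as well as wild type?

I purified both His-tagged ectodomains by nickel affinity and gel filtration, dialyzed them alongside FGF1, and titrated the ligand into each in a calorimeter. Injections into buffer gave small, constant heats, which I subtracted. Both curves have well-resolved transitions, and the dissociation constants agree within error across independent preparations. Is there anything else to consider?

Yes, you can report that. FGF1 can make variants look falsely alike in pull-downs on streptavidin-agarose, because it can adhere to the resin and add background to every sample. That is why those assays are best started with FGF2. Your proteins met in solution in a calorimeter, with no beads present, so you have no reason to switch ligands.

Give both dissociation constants with their uncertainties, along with the stoichiometries, buffer and temperature. State that you detected no affinity difference under those conditions.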